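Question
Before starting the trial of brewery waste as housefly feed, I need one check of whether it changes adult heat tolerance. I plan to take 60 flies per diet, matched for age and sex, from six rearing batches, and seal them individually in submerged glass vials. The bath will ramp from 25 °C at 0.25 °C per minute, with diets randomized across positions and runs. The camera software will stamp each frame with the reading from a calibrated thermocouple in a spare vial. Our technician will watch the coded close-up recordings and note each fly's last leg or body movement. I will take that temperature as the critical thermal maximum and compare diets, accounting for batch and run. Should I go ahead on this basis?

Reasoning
Let's see what brewery waste could change, apart from heat tolerance, that would move the last visible twitch. Body size comes to mind first, since larger flies warm more slowly. But a fly in a submerged glass vial should follow the bath within a minute or so. At 0.25 °C per minute, the difference in lag between somewhat larger and smaller flies would be hundredths of a degree, and the spare vial accounts for the lag of the container.

Diet might also make flies more sluggish, so that one group stops moving while still able to move. That would worry me if you were scoring walking with an automatic tracker. However, severe heat generally provokes agitation and then spasms, even in quiet flies, and someone watching close-ups can see small leg movements in either group. Coding the recordings keeps expectations out of that judgement.

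What about being sealed in, if one diet gives flies that breathe faster? Reaching the mid-forties takes about 80 minutes. From typical insect metabolic rates, I would estimate that a housefly uses a tenth or two of a millilitre of oxygen in that time, while even a ten millilitre vial holds about two millilitres. With ordinary vials, a modest difference in consumption is unlikely to set the endpoint. Different water or fat reserves seem similarly unpromising as an artefact, because the run is short and a closed vial limits drying. If size or reserves alter how well the flies withstand heat itself, that is part of the diet effect you want.

The remaining differences are already handled. Age and sex are matched, randomization spreads bath gradients and run effects across diets, and temperature stamped on each frame removes any clock mismatch. Accounting for batch keeps shared rearing conditions from passing as independent evidence.

I am fairly confident that this will give a fair comparison of critical thermal maximum at your ramp rate. Yes, go ahead as you have described it.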